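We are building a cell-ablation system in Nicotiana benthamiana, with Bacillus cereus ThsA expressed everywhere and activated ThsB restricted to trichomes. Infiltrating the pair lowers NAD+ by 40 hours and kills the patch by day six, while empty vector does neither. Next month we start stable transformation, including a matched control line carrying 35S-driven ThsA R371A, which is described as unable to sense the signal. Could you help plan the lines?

Hold the R371A transformation until you have compared it with wild-type ThsA in leaves, both without ThsB. The SLOG domain it alters appears to restrain the NADase too, so this allele can kill unaided, and surviving transformants might simply be poor expressers.

Infiltrate eds1 leaves, confirm similar protein levels, measure NAD+ at 40 hours and score death on days five to six. Greater depletion than wild type means autoactivity. Build your controls from catalytically dead N112A and from wild-type ThsA with dead ThsB. Evidence comes only from overexpression in leaves, so recheck the stable lines.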